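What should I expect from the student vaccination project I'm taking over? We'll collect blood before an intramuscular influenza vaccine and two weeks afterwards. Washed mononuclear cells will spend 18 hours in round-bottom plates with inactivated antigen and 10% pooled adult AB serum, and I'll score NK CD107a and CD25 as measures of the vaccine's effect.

Missing a transient response seems unlikely, because two weeks is well before enhancement fades.

But both visits will borrow their surroundings from the same outside source. A response governed mostly by its surroundings will look alike whenever those are alike, whatever has happened to the donor.

The pool brings anti-influenza IgG, and washing removes the students' own. So I expect substantial baseline responses, slightly more CD107a afterwards, and unchanged CD25, which follows IgG and type I interferon but not detectably IL-2. That could easily pass for vaccine failure.

Not every lab sees this pattern, so I'll check whether protein G depletion of half our serum lot lowers both markers. For cellular change, I'll compare visits by IFN-γ in both portions, grouped by cytomegalovirus status, expecting a rise in only about half the donors. For antibody effects, I'll save plasma from both visits and compare CD107a on the same baseline cells at six hours, allowing for a change in either direction.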